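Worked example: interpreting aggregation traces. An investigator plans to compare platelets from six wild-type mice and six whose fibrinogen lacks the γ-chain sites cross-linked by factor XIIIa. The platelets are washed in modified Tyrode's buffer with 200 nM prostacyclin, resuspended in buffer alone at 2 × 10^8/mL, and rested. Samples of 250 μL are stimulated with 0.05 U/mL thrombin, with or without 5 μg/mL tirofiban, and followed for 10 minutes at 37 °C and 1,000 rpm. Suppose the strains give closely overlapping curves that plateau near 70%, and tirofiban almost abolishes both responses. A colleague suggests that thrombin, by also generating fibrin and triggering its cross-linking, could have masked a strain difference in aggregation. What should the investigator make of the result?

Your colleague's mechanism is real, since thrombin cleaves fibrinogen and activates factor XIII, but it needs enough substrate to affect the trace. Washing removes nearly all plasma fibrinogen and plasma factor XIII, and you add neither back. What remains is mainly fibrinogen released from α-granules, roughly tens of micrograms per millilitre at most, compared with a few milligrams per millilitre in plasma. Platelets contain their own factor XIII-A, but it is largely cytoplasmic. A little fibrin may form on the aggregates, but a bulk clot that dominates light transmission is unlikely with so little fibrinogen and 0.05 U/mL thrombin.

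Tirofiban supports this reading. It blocks αIIbβ3 without preventing fibrin polymerisation or cross-linking, so near abolition of both responses shows that the signal depends on the integrin. It does not exclude some fibrin binding to that integrin. However, to hide a defect, fibrin would have to compensate the mutant almost exactly throughout the curve, and any reinforcement from γ-chain cross-linking should favour the wild type and so widen the gap. Granule fibrinogen is taken up from each animal's plasma, so the mutant platelets are also being tested with their own mutant ligand.

A plateau near 70% could be close to the assay's ceiling and conceal a small difference in sensitivity. The rising portions also overlap, though, which argues against a substantial defect at this modest dose. A thrombin dose-response curve would be needed only if you wanted to make claims about activation thresholds.

I would take the result at face value: washed platelets from the two strains show comparable thrombin-induced, αIIbβ3-dependent aggregation under these conditions, and masking by fibrin is unlikely. Losing the γ-chain cross-linking sites has not detectably impaired this response. Clot strength, retraction and thrombus stability in plasma or blood remain separate questions.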